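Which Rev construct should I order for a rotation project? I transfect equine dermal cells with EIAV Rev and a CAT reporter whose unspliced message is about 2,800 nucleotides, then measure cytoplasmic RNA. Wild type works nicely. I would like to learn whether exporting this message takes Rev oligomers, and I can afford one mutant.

Order L95D with an SV40 nuclear localization signal at its C-terminus, before the stop codon. Without that addition, L95D mislocalizes besides oligomerizing poorly, and fails even on messages that scarcely need oligomers.

Good export with the fusion indicates tolerance. Small drops are ambiguous because localization recovers only partly, so compare it with wild type on a short Rev-dependent message too. If cleanly attributing a defect matters more, choose E109K, which localizes normally but is milder and can miss dependence.

Either answer covers only your message, since longer ones tend to need oligomerization more.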